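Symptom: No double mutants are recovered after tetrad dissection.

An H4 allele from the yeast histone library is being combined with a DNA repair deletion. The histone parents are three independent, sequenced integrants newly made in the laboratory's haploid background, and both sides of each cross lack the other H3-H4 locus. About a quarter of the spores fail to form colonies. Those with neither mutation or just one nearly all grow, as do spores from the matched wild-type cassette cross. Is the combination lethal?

Likely cause: This is the ordinary pattern of synthetic lethality between two unlinked mutations.

Reasoning: Dead spores can mislead when a parent comes straight from a library plate. Such a stock may have become diploid without losing its markers or its ability to mate, so the cross produces a triploid and spores die regardless of genotype. It may also carry unrelated mutations. Here the allele was newly integrated into a haploid, and the independent isolates agree. Healthy spores in the other three classes also rule out a triploid cross. There is no reason to rebuild these parents or delay scoring.

Action: Analyze the tetrads as usual. Infer each missing spore's genotype from its surviving sisters, assuming 2:2 segregation of each marker. Expect four colonies from parental ditypes, three from tetratypes and two from nonparental ditypes. Inspect the empty positions under the microscope to see whether the spores germinated and divided. If the missing spores are consistently the double mutants, report synthetic lethality in this background under these growth conditions.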